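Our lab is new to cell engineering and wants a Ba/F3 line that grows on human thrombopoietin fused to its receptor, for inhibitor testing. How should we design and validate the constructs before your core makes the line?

I would start with a signal peptide, a small extracellular tag, the receptor-binding domain of human thrombopoietin (roughly the first 153 to 163 mature residues), a flexible glycine-serine linker, and full-length human MPL without its own signal peptide. Try linkers of about 15, 25 and 40 residues, since the required reach is hard to predict. Use an MSCV retroviral or EF1-alpha lentiviral vector with IRES-GFP, and sequence each whole plasmid.

Make three controls alongside: empty vector, MPL alone, and a fusion with a disrupted JAK2-binding Box 1 motif. MPL alone should grow with added thrombopoietin, at around 10 ng/mL, while none should grow without cytokine.

Check surface expression by transient transfection of 293T cells, then ask for a small Ba/F3 pilot. Use mycoplasma-free cells in RPMI with 10 percent serum and 1 to 10 ng/mL mouse IL-3, as human IL-3 will not work. Transduce to below 30 percent, sort for GFP, and freeze stocks while still in IL-3, because selecting by withdrawal can enrich spontaneous escapees. Wash three times, measure pSTAT5 after four to six hours without cytokine, and count cells for 10 to 14 days. Choose the construct that grows promptly in independent transductions. Controls should largely die within three days, and late outgrowth is suspect. If no fusion works, try a longer linker or full-length thrombopoietin.

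For inhibitor testing, start with 2,000 to 5,000 cells per well in 96-well plates and read viability at 72 hours, keeping DMSO at 0.1 percent. Run a parallel plate with IL-3, which should rescue MPL-specific inhibition. Ruxolitinib is a good positive control, but will not be rescued because IL-3 also uses JAK2.

If your inhibitors block ligand binding, the tether may make them look much weaker than they are. In that case, use the MPL-only line with soluble thrombopoietin near its EC80 as the main assay. It is worth having both lines made together.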